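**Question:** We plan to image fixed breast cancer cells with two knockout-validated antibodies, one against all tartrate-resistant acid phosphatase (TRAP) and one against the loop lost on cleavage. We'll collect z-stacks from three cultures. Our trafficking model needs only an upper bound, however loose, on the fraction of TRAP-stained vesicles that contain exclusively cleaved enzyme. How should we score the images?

**Best answer:** You would be classifying objects by a signal they lack, and a probe can miss a site that is merely tucked away. This misleads whenever a negative is taken as proof of removal. With TRAP, loop-negative vesicles appear even without detectable cleavage, possibly because the precursor's loop is hidden, and that may well happen in your cells.

However, you only want a ceiling. A vesicle containing exclusively cleaved enzyme has no loop to stain, so it will be counted. Hidden precursor can add vesicles to that count but cannot remove any. Your bound holds either way.

Use ordinary subtraction. Outline vesicles in the total channel, count those with no loop signal above background, and divide by the number outlined. Enter that fraction in the model as "at most". You need no masking control for that claim.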